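In saline over planar electrodes driven near 1 MHz, stationary red blood cells can settle on the electrode centres and stay unlysed in a chip that visibly lyses flowing cells. Stopping the flow to find the lysis voltage can therefore make a working design look useless. The static failure rests on only a passing observation.

Clearing under flow needs the field, and neither shear nor bulk heating alone explains its onset. Negative dielectrophoresis probably protects stationary cells by pushing them away from the strong fields at electrode edges. Alternatively, flow may help tear membranes that the field has weakened. In general, stationary and flowing cells can receive different exposures in a nonuniform field.

Keep the sample flowing and map voltage against speed, which costs a few short runs. Faster flow needs more voltage. For human blood diluted tenfold in PBS, with 50 µm electrodes and gaps in a channel 43 µm high and about 1 cm long, use 20 Vpp at 1 MHz, or as little as 16 Vpp at slow flow. At 20 Vpp, expect visually complete lysis up to roughly 50 mm/s in a 50 µm wide channel, but only a few millimetres per second at widths of 100–150 µm.

The following is a workable recipe.

1. Pump for 10 seconds with the power off, and confirm that intact cells exit.
2. Apply the voltage while filming the widened inlet and outlet together at 30 frames per second.
3. Score clearing when moving cells vanish from the outlet while still entering the inlet. Allow up to about 20 seconds. Faster flow can take longer to clear despite the shorter transit.
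4. Monitor outlet temperature with a calibrated sensor. Stay well below 55 °C, where heat alone ruptures red cells. An uncooled chip can get there within a minute.
5. Switch off and confirm that cells reappear. Let the chip cool, then repeat at other voltages and speeds.

An empty outlet could also mean that cells are trapped upstream. If completeness matters, measure released haemoglobin or count effluent cells, including a power-off flush.

Neither these settings nor the static failure should be assumed for other electrode geometries or samples. With a similar device, simply calibrate at your intended flow rate. To learn whether static screening would serve, compare lysis after about 20 seconds stopped and flowing, using fresh sample at the same voltage and starting temperature.

Static testing is right for stopped-flow chambers, where unlysed cells are a real failure, and for uniform-field cuvettes. If cells emerge intact at high flow, slow down or raise the voltage as usual. If your device will run under flow, accept or reject it under flow.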